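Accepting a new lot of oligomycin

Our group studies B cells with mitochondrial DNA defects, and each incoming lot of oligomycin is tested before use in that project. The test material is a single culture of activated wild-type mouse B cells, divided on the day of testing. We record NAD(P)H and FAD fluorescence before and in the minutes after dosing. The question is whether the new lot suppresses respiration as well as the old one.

Every tube in this test comes from the same healthy culture, so none carries a lasting respiratory defect. Such defects complicate our mutant work, where activated cells can remain near resting NAD(P)H and show a raised ratio despite low respiration. There we interpret baselines using resting controls, defined glucose and the oligomycin response. That reversal is not consistent between labs and should be checked in each new strain. For lot testing, use the ordinary expectation that inhibition raises NAD(P)H and lowers the ratio.

1. Equilibrate the cells for 45–60 minutes in one batch of glucose-containing assay medium. Fuel supply affects NAD(P)H, so it must match across tubes.

2. Set up 355 nm excitation, with 450/50 for NAD(P)H and 560/40 for FAD. Fix the voltages and temperature so that drift cannot mimic a difference between lots.

3. Record a baseline for live single cells in every tube. Each tube then serves as its own reference.

4. Add vehicle, old lot or new lot to replicate tubes. Use matching dilution series that include 10 µM and extend well below it, because a saturating dose can hide a weak stock.

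5. Reread until NAD(P)H levels off. An early reading would understate the effect.

6. Calculate FAD/(NAD(P)H+FAD) from median intensities, and subtract each baseline. Log both channels as well, to confirm that a falling ratio comes with rising NAD(P)H.

7. Add about 5 µM FCCP. Reversal of the rise supports a mitochondrial origin.

8. Accept the lot if its dose response matches the old one within replicate variation. If it needs more drug for the same shift, remake the stock and retest before rejecting it.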